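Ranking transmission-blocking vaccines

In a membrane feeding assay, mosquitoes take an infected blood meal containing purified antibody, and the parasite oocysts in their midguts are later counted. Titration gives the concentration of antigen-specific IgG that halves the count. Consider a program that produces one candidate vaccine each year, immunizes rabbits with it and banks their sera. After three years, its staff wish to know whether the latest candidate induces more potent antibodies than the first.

The comparison requires both candidates to be given within one animal study. Feeding all the banked antibodies on one day controls variation in mosquitoes and parasites, but each candidate remains represented by a different rabbit cohort. Potency per microgram of specific IgG can differ two- to threefold between identically vaccinated cohorts. This estimate rests on limited growth inhibition data, although changing the readout cannot separate vaccine from cohort.

Randomize a single batch of rabbits among the latest candidate, the first candidate on its original regimen, and negative controls. House and immunize them concurrently, with equal intervals between final dose and bleed. Quantify specific IgG together, balance groups across feeds, and estimate a half-inhibitory concentration for each rabbit. Base the ranking on the geometric mean ratio of these groups and its confidence interval.

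Banked samples serve a diagnostic purpose. Failure to reproduce their earlier values points to assay drift or deterioration. When they do reproduce, disagreement with freshly raised antibodies to the same candidate points to cohort or vaccine lot. Rankings made across years remain exploratory.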